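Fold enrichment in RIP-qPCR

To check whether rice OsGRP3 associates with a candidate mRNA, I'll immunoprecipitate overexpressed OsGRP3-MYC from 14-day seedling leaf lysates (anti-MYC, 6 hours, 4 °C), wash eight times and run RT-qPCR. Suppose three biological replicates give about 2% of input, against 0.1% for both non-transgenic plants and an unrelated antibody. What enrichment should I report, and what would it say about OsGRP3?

Report about 20-fold enrichment over each control, since 2% divided by 0.1% is 20. This is good evidence that OsGRP3 associates with the candidate mRNA in leaf lysates from your overexpressing seedlings. Calculate the ratio for each biological replicate, and show the mean and spread alongside the percent-input values.

The two controls answer different questions. Non-transgenic plants show how much of the RNA comes down with anti-MYC and beads when the tagged protein is absent. The unrelated antibody shows how much sticks nonspecifically when it is present. Both give the same low background, and your signal is about 4.3 qPCR cycles away from it, well beyond ordinary technical variation.

Could the MYC tag be responsible? It would have to give the protein an association that it otherwise lacks. MYC is a short, acidic epitope with no RNA-binding domain, and OsGRP3 has its own RNA recognition motif. If the tag did interfere with folding or access to RNA, the likely result would be weaker recovery, so it is an implausible explanation for a reproducible 20-fold gain.

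As with any RIP, "associates with" is the appropriate wording, because the method recovers RNA held either directly or through a complex. You could write: "The candidate mRNA was enriched approximately 20-fold in OsGRP3-MYC immunoprecipitates relative to both controls (2% versus 0.1% of input; three biological replicates)."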